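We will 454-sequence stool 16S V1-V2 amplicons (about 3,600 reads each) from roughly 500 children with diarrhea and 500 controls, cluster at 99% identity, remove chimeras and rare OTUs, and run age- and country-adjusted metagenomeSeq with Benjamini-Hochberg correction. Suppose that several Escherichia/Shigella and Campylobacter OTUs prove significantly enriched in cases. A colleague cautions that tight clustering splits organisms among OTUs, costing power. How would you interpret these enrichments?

Your colleague is right that splitting happens. PCR introduces substitutions, 454 chemistry miscalls homopolymers, and the seven rRNA operons of E. coli are not identical, so one organism can feed several OTUs at 99%. That thins the counts, and the rare-OTU filter may discard some of them. But the cost is mainly missed associations, and these OTUs reached significance despite it. Splitting would only manufacture an enrichment if sequencing errors differed systematically between cases and controls, which is unlikely when they share runs. It does mean that several significant OTUs need not be several strains.

The reagents also contribute DNA of their own. Polymerases and extraction kits can carry E. coli sequences, which could count for more in watery stools. To explain your result, though, that trace would have to compete with the bacterial DNA in stool, which is usually abundant even in diarrhea. It also explains Campylobacter poorly, since that is not a typical reagent contaminant.

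Extraction has a side effect too, since it opens these Gram-negative cells more readily than many Gram-positive ones. With a common protocol, that bias applies to both groups and should mostly alter the apparent proportions, without creating a difference between cases and controls.

I would take the enrichments as real associations: both groups make up a larger share of the stool community in children with diarrhea, after allowing for age and country, as fits their known biology. Summing the OTUs within each genus will give a clearer effect size. The result concerns relative abundance, so loss of resident anaerobes may contribute, and it does not establish the cause of any child's illness. V1-V2 also cannot reliably separate Shigella from pathogenic or commensal E. coli, which would take targeted assays such as ipaH qPCR. Your colleague's caution belongs with the taxa that failed to reach significance and does not undermine these findings.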